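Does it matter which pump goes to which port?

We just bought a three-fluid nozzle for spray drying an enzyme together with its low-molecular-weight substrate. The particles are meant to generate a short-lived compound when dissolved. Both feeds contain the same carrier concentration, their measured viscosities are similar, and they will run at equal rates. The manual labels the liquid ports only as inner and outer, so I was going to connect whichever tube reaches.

Yes, it can matter. Connect the enzyme to the outer port and the substrate to the inner. A droplet's center dries last, so enzyme placed there probably keeps working on substrate that diffuses in, spending it before anyone dissolves your powder. Under gentle drying, this can outweigh any protection the center offers. For alliinase with alliin, the penalty is a fifth or more of the product.

Support beyond that pair is thin, so try the reverse too and compare yields after rehydration. Slow reactions, similarly sized partners, or enzymes vulnerable at surfaces may behave differently.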